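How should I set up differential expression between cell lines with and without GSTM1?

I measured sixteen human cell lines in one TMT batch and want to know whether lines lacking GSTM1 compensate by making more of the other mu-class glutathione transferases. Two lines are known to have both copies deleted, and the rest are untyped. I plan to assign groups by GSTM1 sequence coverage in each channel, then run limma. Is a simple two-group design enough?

The design is reasonable, but fix the group assignments first. In a TMT batch mixing positives and negatives, an absent protein can show nearly complete coverage, an effect attributed to co-isolation and reporter ion interference. You would put deleted lines in the positive group and blur any compensation. Counting unique peptides fails too, and coverage only helps when samples are run separately.

Use your two deleted lines to measure background. Keep peptides matching GSTM1 alone, since shared ones carry signal from the very relatives you want to test. Normalize for loading, then divide each peptide's intensity in each channel by its mean in those two negatives.

Lines near one throughout are probably negative, while lines consistently higher across peptides are candidate positives. The difference can approach tenfold, but may be only about twofold for weak peptides and little more in some batches, so don't borrow a cutoff. Leave ambiguous lines unassigned.

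Confirm the calls by genotyping or a GSTM1-specific antibody, remembering that very low expression can resemble deletion. Then run limma on the confirmed groups.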